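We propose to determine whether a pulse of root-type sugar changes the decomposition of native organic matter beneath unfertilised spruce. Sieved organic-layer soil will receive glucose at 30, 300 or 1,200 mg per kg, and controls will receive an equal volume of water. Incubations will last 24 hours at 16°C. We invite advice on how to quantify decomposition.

Review: Wetting can stimulate microbes, but the equal water addition covers that. My concern is that the treatment feeds the organisms whose metabolism must supply the measurement. When a treatment suppresses the step that produces a signal, the process behind it looks weaker than it is. In yeast, a chemical that triggers recycling of internal membranes probably also hinders the tag cleavage used to score it, disguising a strong response.

The vulnerable step here is respiration. Microbes probably turn to the sugar for energy while continuing to attack organic matter for nitrogen, so the obvious assay could suggest protection where there is none.

Native CO₂ can decline in such soil even as gross nitrogen mineralisation increases severalfold. The applicants should therefore pair ¹³C-glucose partitioning with ¹⁵N pool dilution. Matching jars need well-mixed ¹⁵NH₄Cl at about 3 mg N per kg, with KCl extraction at 0, 4 and 24 hours. Net ammonium change will not serve, because uptake conceals production. Carbon and nitrogen responses should be reported separately, with no claim of slower decomposition if only the carbon flux falls.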